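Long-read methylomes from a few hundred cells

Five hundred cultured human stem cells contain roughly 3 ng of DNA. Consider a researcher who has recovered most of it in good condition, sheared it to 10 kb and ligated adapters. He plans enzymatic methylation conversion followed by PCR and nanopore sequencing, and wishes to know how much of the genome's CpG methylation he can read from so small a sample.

Every read in such an experiment descends from a strand that survived protection, denaturation and deamination with both adapters still connected. Conventional denaturation at 85 °C in 20% formamide probably severs many long strands, reducing yield. Use about 67% formamide instead: add 13.4 µL to the entire protected, purified sample in 6.6 µL, incubate for 10 minutes at 80 °C, and cool immediately on ice. Proceed straight to a 100 µL APOBEC reaction, which tolerates the solvent. The apparent gain in distinct molecules rests on sparse evidence, and depth-matched duplicate rates from a split sample will test it.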